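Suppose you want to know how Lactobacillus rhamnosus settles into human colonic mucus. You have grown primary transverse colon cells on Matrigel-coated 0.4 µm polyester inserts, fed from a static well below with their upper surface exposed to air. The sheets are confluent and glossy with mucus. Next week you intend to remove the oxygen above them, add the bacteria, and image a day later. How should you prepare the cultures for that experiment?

Start by changing the support, because health in air does not predict survival here. On your inserts, an anaerobic air-liquid interface produces damaged patches within two days, and even a probiotic can kill or detach most cells in one. Larger pores alone prevent confluence. You need 8 µm polyester carrying an anchored, dried collagen film about 5 µm thick.

Take membrane with 100,000 pores/cm² and plasma-treat it for 5 minutes. Apply 5% aqueous 3-aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and air-dry. That is your anchor.

Now make 1 mg/mL rat-tail collagen I in PBS with 20 mM HEPES, 53 mM sodium bicarbonate, and NaOH matching the stock's acetic acid. With the membrane on silicone, gel 200 µL in a 12 mm diameter mold for 30 minutes at 37 °C. Unmold, dry at 40 °C for at least 5 hours, and rinse three times with water.

Fix it to an oxygen-impermeable insert with medical double-sided tape. Disinfect with 70% ethanol, dry, rinse with PBS, and coat with 500 µL of 1% Matrigel for at least 30 minutes at 37 °C.

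Grow cells submerged for six days and under air for four. From air exposure onward, supply 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium at 20 ng/mL Wnt-3a. Plug the top inside an anaerobic chamber, return to your ordinary incubator, and confirm apical oxygen below 1% within about 18 hours.

The evidence is thin and extends only to two days of coculture, when death is rising. Pilot each donor through the whole exposure beside standard inserts. Image the entire membrane, since detached cells escape a death stain. Check mucus with 1 µm beads at center and edge, expecting roughly 100 µm, partly penetrable and thinner centrally. Finally, keep bacteria-free controls, because this support itself raises IL-8.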